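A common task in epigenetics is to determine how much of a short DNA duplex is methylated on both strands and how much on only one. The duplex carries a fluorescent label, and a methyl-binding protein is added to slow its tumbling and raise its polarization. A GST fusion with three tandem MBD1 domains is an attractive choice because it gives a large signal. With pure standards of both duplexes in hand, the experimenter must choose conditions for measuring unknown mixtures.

The most consequential choice is the salt concentration. In physiological 150 mM NaCl, tandem MBD1 has essentially no methylation preference, probably because nonspecific attraction to the DNA backbone dominates. Begin instead with 400 mM NaCl and 1.5 µM protein, using 10–20 nM probe in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT.

These conditions rest on one DNA sequence, and experience elsewhere is mixed, so verify them with your own standards. Titrate both duplexes at several salt levels between 150 and at least 400 mM. Continue to several micromolar protein, since salt also weakens the desired binding. Fit both dissociation constants, and select a salt level at which their ratio is large and the fully methylated duplex still nears saturation. Set the protein near the geometric mean of the constants. Finally, check that mixtures spanning 0–100% fully methylated DNA give a straight line after 10–15 minutes.

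Repeat this optimization for each new construct, because single domains already show some preference at 150 mM. Whether competitor DNA can substitute for high salt is untested.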